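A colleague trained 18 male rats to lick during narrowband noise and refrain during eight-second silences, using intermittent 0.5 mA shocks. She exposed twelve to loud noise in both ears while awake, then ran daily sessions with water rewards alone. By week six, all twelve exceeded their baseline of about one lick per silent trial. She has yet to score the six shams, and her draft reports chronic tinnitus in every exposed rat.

Score the shams first, because they have probably crossed the line too. Ending punishment weakens suppression regardless of tinnitus, so her baseline no longer provides a valid cutoff. Comparison with time-matched shams can serve for two or three widely spaced shock-free sessions, but is unlikely to rescue weeks of daily ones. She should repeat the experiment with the training current and intermittent schedule retained in both groups, capped at ten shocks per session. Shams should then stay near baseline, while rats with lasting tinnitus-like behavior can still rise above it.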